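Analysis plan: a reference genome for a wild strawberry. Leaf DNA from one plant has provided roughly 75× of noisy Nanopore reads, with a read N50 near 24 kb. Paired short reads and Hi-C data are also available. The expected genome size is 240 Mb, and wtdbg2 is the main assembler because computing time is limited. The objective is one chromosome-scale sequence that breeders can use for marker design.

Two drafts will be built with `-x ont -L 15000`, one using ordinary k-mers (`-p 0 -k 17`) and one using homopolymer-compressed k-mers (`-p 19 -k 0`). Neither will be rejected on its total BUSCO score, because the lower scorer may contain genes and joins that the other lacks.

We will cross-tabulate complete BUSCO identifiers from identical searches. Genes exclusive to the weaker draft, divided by genes searched, will approximate the maximum gain. Whole-genome alignment will identify spanned breaks.

Complementary drafts will enter quickmerge, with the more complete as query, `-ml 10000`, and `-l` near the other's N50. Acceptance requires better completeness and contiguity than both equally polished inputs, a credible size and no appreciable added duplication. Because the approach rests on limited insect evidence, Flye will provide an independent comparator.

The selected assembly will receive three rounds each of Racon and Pilon, followed by haplotig purging at cutoffs from our coverage histogram. Short-read k-mers will test content, and Hi-C will guide scaffolding and misjoin correction.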